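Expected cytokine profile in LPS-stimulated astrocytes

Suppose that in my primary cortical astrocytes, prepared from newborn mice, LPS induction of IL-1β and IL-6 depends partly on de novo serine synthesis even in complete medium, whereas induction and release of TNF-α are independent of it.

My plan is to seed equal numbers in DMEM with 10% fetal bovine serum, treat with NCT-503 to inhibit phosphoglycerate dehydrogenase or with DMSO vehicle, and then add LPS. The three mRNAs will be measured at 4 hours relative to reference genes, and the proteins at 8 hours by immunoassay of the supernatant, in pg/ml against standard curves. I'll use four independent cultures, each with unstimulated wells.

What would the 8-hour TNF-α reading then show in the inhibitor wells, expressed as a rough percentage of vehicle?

Let's write the reading as the number of living cells, times TNF-α released per cell, divided by the volume of medium. We have stipulated that induction and release don't need serine synthesis, and seeding and volume are matched. Any departure from vehicle must therefore come from something else the treatment does.

First, could NCT-503 leave us with fewer cells? A reading in pg/ml has no correction for that, unlike mRNA normalised to reference genes. To lower it by a quarter, we would need to lose roughly a quarter of the producing cells early, because much of the TNF-α accumulates in the first few hours. But DMEM supplies about 0.4 mM each of serine and glycine, and these astrocytes divide slowly. With a customary dose and short pretreatment, neither death nor slowed growth should approach that size. A cell count at harvest would confirm it.

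Second, we should consider the other effects of what we add. DMSO can dampen LPS responses, but it is matched and should be minor at roughly 0.1%. Serum supplies LPS-binding protein and soluble CD14 equally to both groups, and any drug it binds only lowers the free dose. NCT-503 has some metabolic effects beyond PHGDH, but we have no particular reason to expect them to disrupt TNF-α production, shedding or antibody detection over this period.

Third, could reduced IL-1β and IL-6 feed back on TNF-α? LPS drives TNF-α directly and early, while little mature IL-1β is usually released without a second stimulus. Feedback has little time to alter the accumulated total.

We should therefore expect TNF-α in the inhibitor wells to be about 100% of vehicle, roughly 85 to 115% with ordinary scatter, and well above the unstimulated wells. Its 4-hour mRNA should be similarly unchanged, while IL-1β and IL-6 fall partially, provided secreted IL-1β is high enough to measure.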